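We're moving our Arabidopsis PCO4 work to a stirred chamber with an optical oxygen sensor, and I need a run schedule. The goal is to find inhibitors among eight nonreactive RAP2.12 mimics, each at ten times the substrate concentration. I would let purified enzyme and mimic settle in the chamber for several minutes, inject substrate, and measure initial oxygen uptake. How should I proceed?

Your settling period is a preincubation, so expect mimics to give several times the control rate and look like activators. Enhancement is slight or absent when they accompany substrate, with timing the likely but unconfirmed reason.

For a few mimics, alternate your schedule with runs that inject mimic and substrate together, giving each schedule its own vehicle control. Add immediate runs on freshly diluted enzyme, with and without mimic, to help distinguish activation from protection. Fix any activity loss first. If enhancement remains, try co-injection, keeping preincubated runs for slow binders.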